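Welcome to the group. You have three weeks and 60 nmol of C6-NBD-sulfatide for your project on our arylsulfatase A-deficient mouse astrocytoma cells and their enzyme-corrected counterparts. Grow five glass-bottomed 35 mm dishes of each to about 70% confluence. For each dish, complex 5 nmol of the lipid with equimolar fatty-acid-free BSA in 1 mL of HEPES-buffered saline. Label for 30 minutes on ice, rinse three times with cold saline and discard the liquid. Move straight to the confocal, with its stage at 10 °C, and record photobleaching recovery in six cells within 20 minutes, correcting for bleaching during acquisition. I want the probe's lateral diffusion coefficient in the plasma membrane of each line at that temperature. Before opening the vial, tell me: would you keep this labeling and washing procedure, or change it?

My first thought is that the corrected cells could desulfate the probe, leaving us comparing two different lipids. But arylsulfatase A works in lysosomes, and ice followed by 20 minutes at 10 °C allows very little endocytosis or delivery there. That also makes internal fluorescence a minor concern. Cold changes membrane order, but you want the coefficient at that temperature. Albumin in the washes would extract the probe, but ours are plain saline.

Then there is the short chain, which lets the lipid leave the membrane as well as enter it. Exchange through the water could contribute to recovery, and the charged headgroup may encourage that. In the cold, with the albumin rinsed away, I'd expect diffusion across a small spot to dominate, so I wouldn't change the chemistry on that account.

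What about discarding the liquid? That is routine with NBD lipids that can be replaced from a catalog, where a large excess costs little. Here, ten dishes at 5 nmol consume 50 of my 60 nmol, leaving two dishes' worth for the rest of the three weeks. Yet cold labeling from albumin typically transfers only a minority of the lipid to the cells, and an anionic lipid may transfer less readily still. Much of our stock would probably go into the waste intact. If the signal were dim or the bleach settings wrong, I couldn't repeat the comparison.

Would that liquid be worth keeping? After half an hour on ice without serum, the probe should be largely unchanged. I wouldn't pour it directly onto another dish, since its concentration will have fallen and it may carry cellular lipids, including sulfatide from the deficient line. It should, however, be recoverable by extraction and chromatography if we need it, and saving it has no effect on the measurement.

I'd keep the labeling and three cold rinses, which I'm fairly confident suit your question, and change the disposal. I'll freeze the labeling solution and first rinse in the dark, separately for each line. I'll also analyze the first pair of dishes for usable recovery curves before labeling the other eight.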